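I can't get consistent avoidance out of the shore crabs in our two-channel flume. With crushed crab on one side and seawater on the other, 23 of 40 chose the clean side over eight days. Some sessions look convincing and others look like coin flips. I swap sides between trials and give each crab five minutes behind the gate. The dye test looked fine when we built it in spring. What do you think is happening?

I suspect the plumes no longer stay separate in every session, since fouling, flow drift or small temperature differences can undo a spring dye test. Repeat it with dye in actual cue, at the start and end of a session, with a crab behind the gate. If they mix, clean the straighteners, match the flows and feed both sides from one header tank.

If the dye looks good, suspect cue strength. Use a fixed mass per volume, made fresh hourly. Crushed crab is also food to shore crabs, so standardize hunger.

That said, 23 of 40 is consistent with chance, and at five crabs a day, convincing sessions arise by luck. Try mussel juice as a positive control. If they track that but ignore crushed crab, measure immobility or shelter use instead.

Once the assay works, freezing one pooled batch in portions would remove donor differences between sessions. Crustacean cues may not all survive freezing, so first check thawed against fresh cue and seawater.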